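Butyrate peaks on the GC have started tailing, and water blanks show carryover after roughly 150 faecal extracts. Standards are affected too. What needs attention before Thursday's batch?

Start with the inlet liner. After 150 faecal extracts it is probably coated with nonvolatile residue that holds free acids and releases them into later injections, which explains both the tailing standards and the carryover. Cool the inlet and fit a new deactivated liner with deactivated wool, plus a new septum and O-ring. Replace the inlet seal if it is stained. Clean the syringe, replacing it if sticky, and renew the wash solvents and vials.

The next suspect is the front of the column. If tailing persists, trim 20 to 50 cm or replace the guard column, then reinstall with a square cut at the correct depth and check for leaks. Purge with carrier gas before conditioning for an hour or so, staying below the column's isothermal limit. Update your retention windows afterwards.

To locate any remaining carryover, do a run with no injection, followed by fresh water in a new vial. Peaks without an injection point to the inlet, split line or column. Peaks only with water implicate the syringe or washes, or acids being stripped from the inlet, so try a clean syringe to separate those. If a neutral compound such as an alkane also tails, suspect the column cut or installation.

Assuming you run underivatised acids on an FFAP or similar column, check that samples and standards are at about pH 2 to 3, because poor acidification causes the same symptoms. Phosphoric acid builds up in the liner, so avoid excess. A few injections of 1% formic acid help clear adsorbed acids.

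By Wednesday, run five replicate standards and a top standard followed by an acidified blank. Look for restored peak shape, area RSD below about 5% and a blank well below your quantification limit, then recalibrate. If it still fails, change the column and keep the extracts frozen meanwhile.

For Thursday, spin extracts hard, include a blank and check standard every ten samples, and plan on a new liner every 50 to 100 injections. Recheck recent low butyrate results too, as carryover may have inflated them.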